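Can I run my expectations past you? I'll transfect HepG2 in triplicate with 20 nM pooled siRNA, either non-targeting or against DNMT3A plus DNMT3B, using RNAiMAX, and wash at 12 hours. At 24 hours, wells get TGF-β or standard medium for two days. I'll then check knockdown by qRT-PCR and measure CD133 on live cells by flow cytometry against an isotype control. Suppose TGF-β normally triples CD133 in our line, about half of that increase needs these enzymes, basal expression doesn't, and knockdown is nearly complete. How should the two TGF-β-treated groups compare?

RNAiMAX delivers siRNA within the first several hours, and once the guide strands are loaded into RISC, washing doesn't remove them. The target messages should be well down by 24 hours, with the proteins following, and silencing usually lasts around four days or more in dividing cells. Your TGF-β exposure runs from 24 to 72 hours, so it sits inside that window. DNMT3A and DNMT3B lay down new methylation, so depleting them should remove the share of the response that depends on them and leave the rest.

I do wonder whether the transfection itself could stress the cells and dampen their response to TGF-β. To mimic knockdown, though, it would have to affect the targeting group more than the non-targeting group, and both get the same lipid, the same 20 nM of siRNA and the same wash. That's a modest dose, followed by 12 hours of recovery. Any slight dampening would be shared, so it wouldn't create a gap between them, and I'd go with your assumptions.

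So let's call basal CD133 1, after subtracting the isotype background. With non-targeting siRNA, TGF-β takes that to about 3, an increase of 2. Half of that increase needs the enzymes, so nearly complete knockdown removes about 1 and leaves about 2. Both groups in standard medium should stay near 1, since basal expression doesn't depend on these enzymes. A little residual enzyme might leave the treated knockdown cells slightly above 2.

You should see roughly threefold induction with the non-targeting pool and twofold with DNMT3A/3B knockdown. Comparing the two TGF-β-treated groups directly, the knockdown cells should have about two-thirds as much CD133, which is a one-third drop in total signal and a halving of the induced increase.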